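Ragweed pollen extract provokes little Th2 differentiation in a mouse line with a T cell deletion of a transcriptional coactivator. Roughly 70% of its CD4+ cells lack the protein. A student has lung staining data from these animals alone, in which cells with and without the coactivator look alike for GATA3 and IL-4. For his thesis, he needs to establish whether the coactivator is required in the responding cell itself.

Base the conclusion on mutant versus wild-type donor cells in mixed marrow chimeras where the wild-type cells respond well. Each part of that design follows from how Th2 cells develop.

IL-4 raises GATA3, which promotes more IL-4 production and helps neighboring cells differentiate. If the coactivator is essential to this loop, only 30% of the student's cells can sustain it. That may be too few, leaving even intact cells undifferentiated. His first task is therefore to challenge separate control mice identically. If his undeleted cells fall below those controls, their likeness to deleted cells is uninformative.

Next, derive the mixture. Control marrow contributes a fraction 1 − m of donor cells. Mutant marrow, with deletion efficiency d, contributes another m(1 − d) that remain intact. These sum to 1 − md, giving 65% when m is 0.5 and d is 0.7. He should accordingly give irradiated CD45.1 mice half CD45.1/CD45.2 wild-type and half CD45.2 mutant marrow, then allow eight weeks or longer before giving ragweed.

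The resulting lungs contain surviving host cells and undeleted mutant cells, both of which blur the comparison. He should gate live CD4+ T cell singlets, separate the donors from the host, and stain for the coactivator. The main readout is GATA3+ IL-4+ frequency per donor. Since either differentiation or cytokine production could lower it, he also needs the GATA3-high to GATA3-low ratio and IL-4 positivity in each gate.

No calculated fraction guarantees a working loop. Wild-type cells should approach the response in control-only chimeras, and if both donors stay low, he must decrease m before concluding anything. Because donors share a mouse, the statistical test is paired. Persistent mutant impairment beside responding controls is intrinsic, whereas joint recovery points to the environment.

This reasoning has limited experimental backing, and IL-4 deprivation has not been shown directly. Sorting and genotyping the protein-positive cells will reveal whether they really kept both alleles.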